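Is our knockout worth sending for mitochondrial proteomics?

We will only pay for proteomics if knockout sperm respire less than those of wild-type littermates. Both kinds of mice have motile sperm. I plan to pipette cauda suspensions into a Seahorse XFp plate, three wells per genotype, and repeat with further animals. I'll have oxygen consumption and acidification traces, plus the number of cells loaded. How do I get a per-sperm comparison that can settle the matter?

Most people would attach the cells and divide by the number loaded, but attachment is avoidable, and that divisor is wrong for a suspension. The instrument reads just 2 µl, or 1% of an evenly filled 200 µl well.

Load about 8 × 10⁶ free sperm per well. Both rates hold steady after two cycles, and oxygen returns fully between readings. That is known for B6D2F1 mice, so confirm it in each of your genotypes with eight untreated cycles followed by rotenone and antimycin A, 1 µM each.

For the comparison, average cycles three to six. After the run, mix each well, count 10 µl and divide the rate by (sperm per µl × 2 µl).

Before that mixing, look for settled cells. This matters most for your decision, because the formula assumes even dispersion, which hasn't been established. If more wild-type sperm lay under the sensor, their inflated rate could make a normal knockout look deficient. Flat traces wouldn't exclude that.

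Order the proteomics if both pilots show full recovery, flat rates and inhibition, and the deficit appears without visible settling.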